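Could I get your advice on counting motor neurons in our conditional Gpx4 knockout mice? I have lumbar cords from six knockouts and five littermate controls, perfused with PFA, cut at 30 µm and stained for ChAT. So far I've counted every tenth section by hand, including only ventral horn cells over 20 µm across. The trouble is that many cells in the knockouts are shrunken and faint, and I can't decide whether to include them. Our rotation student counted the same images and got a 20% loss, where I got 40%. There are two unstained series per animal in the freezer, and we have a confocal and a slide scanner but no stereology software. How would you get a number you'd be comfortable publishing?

I'd recount blind without the 20 µm cutoff, because shrinkage and fading ChAT can both masquerade as cell loss.

- Stain one spare series for ChAT, fluorescent Nissl and DAPI, with all animals in one batch. Keep the other in reserve.
- Take confocal stacks of matched segments, such as L3 to L5, aiming for at least ten evenly spaced sections per mouse.
- In Fiji, count motor pool neurons only when the nucleolus comes into focus within a fixed depth, excluding the cut surfaces. Score ChAT status and soma area separately.
- Agree rules on practice images, then count independently, aiming for agreement within 10%.

Report ChAT counts, Nissl counts and size distributions, with each mouse as one replicate. If both counts fall, loss is convincing. If only ChAT falls, report reduced expression.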